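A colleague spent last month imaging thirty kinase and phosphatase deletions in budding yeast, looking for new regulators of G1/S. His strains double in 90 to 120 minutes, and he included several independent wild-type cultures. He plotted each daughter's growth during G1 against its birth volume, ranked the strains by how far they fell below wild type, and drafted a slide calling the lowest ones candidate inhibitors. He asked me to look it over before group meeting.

Ranking by growth during G1 is customary, but it mixes up how long a cell waits with how fast it grows. Log gain is ln(V_exit/V_birth) = μT, with μ the specific growth rate and T the G1 duration. At a fixed birth size, T hardly changes with μ. A strain doubling in 120 minutes instead of 90 thus loses a quarter of its log gain with perfectly normal timing, and would look normal if its G1 were a third longer. The slide could both include false inhibitors and omit real activators.

The essential repair is to rescore the same tracks in minutes.

1. Take daughters born 100 minutes or more before the last frame, at least 100 per strain, so that late budders are not preferentially dropped.
2. For each mutant, find where its middle 80% of birth volumes overlaps that of wild type, and cut this interval into ten bins of equal width.
3. Subtract the wild-type median G1 duration from the mutant median in every bin, and average. Positive scores point to genes promoting G1/S. Negative scores point to inhibitors, for which he should expect shortenings of roughly 10 minutes.
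4. Apply a rank-sum test per bin and pool the P values with Fisher's method, initially requiring P below 0.001.
5. Put the independent wild-type cultures through the same calculation to estimate false positives and choose a minimum effect. Confirm hits with 300 daughters.
6. Bring back his plots as a cross-check. Low gain with normal timing means a growth defect, while a shorter G1 without lower gain is probably noise.

The stability of timing is an empirical finding for daughters doubling in 86–124 minutes, and mutations may not act like poor nutrients. He should check that wild-type curves of duration against birth size coincide on carbon sources spanning his growth rates. Any hit could also affect bud emergence rather than commitment.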